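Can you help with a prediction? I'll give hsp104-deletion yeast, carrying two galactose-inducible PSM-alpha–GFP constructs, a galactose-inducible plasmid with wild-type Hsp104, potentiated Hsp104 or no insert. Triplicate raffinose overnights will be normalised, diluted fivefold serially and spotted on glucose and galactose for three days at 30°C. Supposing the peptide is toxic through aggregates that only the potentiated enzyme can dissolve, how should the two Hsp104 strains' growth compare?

On glucose, the galactose promoters are repressed, so all strains should grow alike. Deleting HSP104 has little effect on unstressed growth at 30°C. On galactose, peptide and enzyme are induced together. Under the stated assumption, wild-type Hsp104 leaves the toxic aggregates in place, while the potentiated enzyme removes them and relieves the growth defect.

Unequal expression could distort this comparison, since several galactose promoters share the same regulators and a strain making less peptide would grow better. However, both Hsp104 strains carry the same peptide constructs and the same number of induced promoters, and their enzymes presumably differ by very few residues. Any competition for expression should therefore be similar. It would take a substantial, variant-specific drop in peptide to mimic clear rescue, and nothing in the design suggests one. Blots for GFP and Hsp104 after a few hours of induction would confirm this when interpreting the result.

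Potentiated Hsp104 can also impair growth itself by unfolding normal proteins. To erase the rescue, that cost would have to rival the peptide's toxicity. For commonly used variants it is most pronounced at 37°C and usually modest at 30°C, so it is more likely to limit the rescue than reverse it. Expressing the variant without peptide would show the ceiling.

The potentiated Hsp104 strain should therefore grow better on galactose than the wild-type Hsp104 strain, giving denser spots and growth further along the dilution series. The wild-type strain should resemble the no-insert control, and all three should match on glucose. The number of dilution steps gained depends on how toxic the peptide is, and recovery may fall short of peptide-free growth.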